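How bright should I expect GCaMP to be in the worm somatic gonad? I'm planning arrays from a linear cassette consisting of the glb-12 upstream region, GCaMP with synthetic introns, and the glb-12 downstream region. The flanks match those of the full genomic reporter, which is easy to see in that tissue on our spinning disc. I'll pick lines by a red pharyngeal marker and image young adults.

Best answer: Most people would ask whether the microscope can image that deep, but yours already shows the reporter there. What I notice is that you're keeping a gene's surroundings and swapping out its interior. Tissue-specific control sequences sometimes sit inside genes, and leave with the part you replace.

For glb-12, the flanks drive somatic gonad expression only when the native introns are present, probably because those carry enhancers. Synthetic ones won't stand in. So expect marker-positive worms with no usable GCaMP there, which you might blame on low resting calcium.

Keep your cassette, and PCR three short pieces from genomic DNA: intron 1, introns 2 plus 3, and intron 4. Purify them and co-inject each at 2–6 ng/µL with the cassette at 50 ng/µL. I can't promise a particular brightness, so compare at least ten animals from several lines with the genomic reporter and fragment-free lines, and record only from those with clear somatic gonad expression.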